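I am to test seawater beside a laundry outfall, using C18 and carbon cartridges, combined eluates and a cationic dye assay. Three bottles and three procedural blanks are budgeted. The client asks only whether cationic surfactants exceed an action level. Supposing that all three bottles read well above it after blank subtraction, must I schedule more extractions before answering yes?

Contaminated glassware is the obvious worry, but the procedural blanks cover that.

What catches my eye is that two fractions meet before detection. Whatever accompanies a target can hinder the reaction that follows, much as the enzyme USER II cuts hairpin adapters poorly in a finished DNA ligation, probably because of carryover. Here, anionics from the C18 can mask cationics from the carbon, and laundry waste may well supply plenty.

To mislead me, though, masking would have to move the reading across the action level, and it only moves readings down. If the value is already above the line, removing the interference would leave it above the line.

I will combine the eluates as planned. Given that result, three bottles suffice, and I will report an exceedance without booking further extractions.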